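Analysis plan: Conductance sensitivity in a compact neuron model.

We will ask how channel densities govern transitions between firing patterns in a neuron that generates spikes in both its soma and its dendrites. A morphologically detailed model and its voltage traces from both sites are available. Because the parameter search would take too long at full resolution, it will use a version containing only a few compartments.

Pooling branches brings the two spike generators closer, which can cost Purkinje models their tonic phase and neocortical pyramidal models their bursts. Added membrane load cannot supply the missing distance. We will therefore connect the soma to the pooled dendrites through one long, slender, active compartment. Its length will be scanned at our axial resistivity, with area scaling recomputed throughout. Missing bursts will prompt scans toward both shorter and longer values. Because support for this construction is limited, the search will begin only once every firing mode matches the detailed model.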